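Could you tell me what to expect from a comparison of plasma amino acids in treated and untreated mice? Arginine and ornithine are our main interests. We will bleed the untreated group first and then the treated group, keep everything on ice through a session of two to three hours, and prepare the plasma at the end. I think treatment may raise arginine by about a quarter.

A plasma reading reflects both what circulated in the mouse and whatever happened in the tube afterward. With about two hours on ice, some mouse blood gives arginine below 20 µM and ornithine above 150 µM. The delay is the likely cause, though that is not established. Your untreated samples would wait longest, so you could see an apparent treatment benefit even if none exists.

I would collect into EDTA, centrifuge every sample immediately, quick-freeze its plasma and keep it at −80°C. That should avoid the extreme values. As a guide, fasted C57BL/6J mice then average around 70–115 µM arginine and 60–85 µM ornithine.

If you cannot avoid batching, run a pilot on several mice from each group. Halve each draw, spin one portion immediately and the other after three hours on ice, and record hemolysis. Freeze each plasma as soon as it is separated and assay everything in one run. Keep your schedule only if the change within each pair is much smaller than the 25% you hope to detect.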